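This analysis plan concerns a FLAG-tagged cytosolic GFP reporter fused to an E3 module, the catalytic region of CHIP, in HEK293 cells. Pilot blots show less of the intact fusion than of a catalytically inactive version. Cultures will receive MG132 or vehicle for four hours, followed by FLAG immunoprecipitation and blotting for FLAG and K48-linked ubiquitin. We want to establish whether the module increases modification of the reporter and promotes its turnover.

The usual approach is to preserve conjugates with MG132, and its flaw is that the drug can lower the signal when a fused ZNF451 module is driving SUMO2/3 modification. The probable cause is depletion of free SUMO2/3. Evidence for that effect is sparse and inconsistent across labs, so users of that module should start without the inhibitor and test it themselves.

Our module comes from CHIP, a ubiquitin ligase that does not need SUMO, and we are measuring chains that send proteins to the proteasome. A shortage of free SUMO would not starve this reaction. We will keep MG132 and proceed conventionally.

1. We will express the intact fusion, inactive fusion and unfused reporter for 24 hours in independent transfections.
2. Matched wells will receive 20 µM MG132 or vehicle for four hours. Accumulation of ubiquitin conjugates in the input will confirm that the drug worked.
3. We will lyse in hot SDS with N-ethylmaleimide, then dilute into a mild detergent buffer before FLAG capture. Denaturation keeps ubiquitinated binding partners from being counted as reporter.
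4. We will quantify unsaturated blots and calculate the K48-linked ubiquitin signal divided by the total FLAG signal in each pulldown.
5. The primary comparison will be this ratio for intact versus inactive fusion under MG132. We will show each replicate and report the difference with its uncertainty. Because chain lengths vary, the ratio will serve as a relative measure.
6. We will assess turnover separately by adding cycloheximide, with or without MG132, and following total reporter over time relative to its starting level.

A higher ratio on the intact fusion will support module-driven ubiquitination. Faster loss that is slowed by MG132 will support proteasomal turnover.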